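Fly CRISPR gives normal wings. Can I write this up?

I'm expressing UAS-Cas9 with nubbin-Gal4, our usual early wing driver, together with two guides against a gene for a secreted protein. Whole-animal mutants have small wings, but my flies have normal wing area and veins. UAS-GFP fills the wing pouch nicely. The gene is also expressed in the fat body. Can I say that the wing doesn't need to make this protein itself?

Best answer: Not yet. GFP shows Gal4 activity, but uncut alleles and in-frame repairs may leave cells that supply their neighbors. Quantify disruptive edits in sorted pouch cells during growth. Repeat with an independent wing driver, including controls without guides, since even a later driver can expose a missed phenotype. Until you show near-complete loss, write: "No wing defect was detected in adults of this genotype; editing may be incomplete, so a requirement in the wing is not excluded." Results vary among labs, so check your own driver and guide combination.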